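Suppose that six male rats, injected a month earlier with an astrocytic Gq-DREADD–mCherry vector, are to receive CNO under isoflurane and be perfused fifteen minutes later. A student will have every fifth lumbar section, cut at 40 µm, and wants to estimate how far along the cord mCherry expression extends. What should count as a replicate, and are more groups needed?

The cells will be stimulated while cut off from everyday input, an arrangement that can mask responses requiring two signals together. Here, touch and movement in the opening minutes apparently decide whether nociceptive synapses strengthen or weaken, and anesthetized dosing can eliminate hypersensitivity after waking.

Synapses may well weaken in these rats. To mislead the student, however, that change would have to reach the quantity measured. The reporter's extent reflects transduction weeks earlier, and fifteen minutes of signaling cannot redraw it.

Keep the design, with no additional group. Locate the first and last labeled sections, multiply the number of intervals between them by 200 µm, and report the mean and spread with each rat as one replicate.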